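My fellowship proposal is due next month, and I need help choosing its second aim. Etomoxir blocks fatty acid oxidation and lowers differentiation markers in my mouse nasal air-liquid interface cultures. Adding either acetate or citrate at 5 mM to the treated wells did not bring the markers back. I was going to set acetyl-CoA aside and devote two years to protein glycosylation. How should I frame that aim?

Keep both mechanisms in the aim, and test each supplement without etomoxir before submitting. Either can stop airway differentiation at 5 mM even with pH corrected, possibly by damping fatty acid oxidation. Your markers might therefore have stayed low despite successful acetyl-CoA delivery.

Use at least three independent cultures with day 0 samples and matched pH and sodium. From mean log expression, calculate (supplement alone − etomoxir)/(vehicle − etomoxir). This approximates the most rescue you could see. If it is around zero, describe your result as uninformative and look for a tolerated dose before paying for metabolomics.

Build the aim around inhibiting SLC25A1 and ATP citrate lyase separately, with oxidation intact, and scoring ciliation near day 10. Cutting cytosolic acetyl-CoA this way can reduce ciliation, but reports are inconsistent. Confirm depletion in your cells through histone acetylation, and budget for knockdown or BMS-303141 before concluding there is no effect.

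Prioritize glycosylation if depleted cells still differentiate. Even then, mitochondrial acetyl-CoA remains untested, and restoring glycosylation with N-acetylglucosamine has not been shown to restore differentiation.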